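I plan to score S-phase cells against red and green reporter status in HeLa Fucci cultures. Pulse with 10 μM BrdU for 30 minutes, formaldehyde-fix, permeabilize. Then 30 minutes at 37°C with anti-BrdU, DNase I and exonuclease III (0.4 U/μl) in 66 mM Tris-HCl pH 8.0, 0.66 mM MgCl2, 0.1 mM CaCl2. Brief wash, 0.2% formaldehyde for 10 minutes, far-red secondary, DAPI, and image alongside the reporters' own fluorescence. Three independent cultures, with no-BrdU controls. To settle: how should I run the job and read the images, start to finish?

Let's start with what has to survive: we need to expose BrdU while keeping both reporters fluorescent. Could the nucleases or second fixation strip or dim them? The reporters are already crosslinked in place, the enzymes attack DNA, and pH 8 at 37°C leaves fluorescent proteins folded. Ten minutes in 0.2% formaldehyde is mild, and it helps anchor the bound antibody. We would need enough loss to push positive nuclei into background, which is unlikely except for the faintest cells.

Digestion can also weaken DAPI staining. That could matter for precise DNA content, but we only need nuclear outlines and recognizable mitoses.

So we run it as planned. We pulse subconfluent cultures, rinse, fix immediately in 2–4% formaldehyde for 10–15 minutes, and permeabilize in about 0.2% Triton X-100. We rinse into the Tris buffer, avoiding EDTA, and apply the antibody with fresh nucleases. Then come the brief wash, prompt postfixation, another wash, secondary and DAPI, all protected from light. We image the four channels sequentially at fixed, unsaturated settings, segment on DAPI and subtract background. The fully processed no-BrdU controls set our far-red threshold, and the dim populations in each reporter channel set the other two. For each culture, we report the BrdU-positive fraction overall and within each colour class. We expect both reporters to remain readable, with roughly a third of cells labelled. Red-only cells should be mostly BrdU-negative G1, double-positive cells around G1/S and often labelled, and green BrdU-positive cells in S. Green BrdU-negative cells are G2 or M, while colourless, unlabelled cells are mostly just past division.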